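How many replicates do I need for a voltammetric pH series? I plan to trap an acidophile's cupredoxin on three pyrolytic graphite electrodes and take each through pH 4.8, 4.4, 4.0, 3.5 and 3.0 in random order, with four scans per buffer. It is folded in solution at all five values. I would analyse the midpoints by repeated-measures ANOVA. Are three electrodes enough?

Best answer: Before counting electrodes, look at what reusing them assumes. Each treatment must leave the specimen as it found it. Your support for that comes from free protein, but sticking to a solid can change both what a fold withstands and whether it springs back.

With this cupredoxin on graphite, a visit to pH 3.5 nearly abolishes the wave, and milder buffer doesn't revive it. Two of your five treatments are that harsh or harsher, so two in five random orders would spoil the film at the very first step. Later readings would look like noisy measurements at harmless pH values, and more electrodes would only repeat the problem.

Design around the fact that acid exposure on an electrode may be irreversible even for an acid-stable protein. Distortion of the adsorbed molecules is the likely explanation, and the cutoff must be measured for each protein on each surface.

Start with a pilot that descends from 4.8 in steps of about 0.3, with a new film per step. Measure baseline-subtracted peak area at 4.8 before and after the excursion, and compare the after/before ratio with that of a control swapped equally often at 4.8. Exclude pH values where the wave collapses or recovery lags behind the control. Then use the pilot's film-to-film scatter to choose your replicate number, budgeting initially for three independent films per usable pH, each counted once however often you scan it.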